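Dissolution tests are meant to predict how a tablet will release its drug in the gut. A formulation using the polymer HPMCAS-HF can pass at the standard pH yet release poorly at the acidic end of a fed monkey's range, probably because the trapped drug crystallizes. Success at one conventional point says little about the rest of a working range.

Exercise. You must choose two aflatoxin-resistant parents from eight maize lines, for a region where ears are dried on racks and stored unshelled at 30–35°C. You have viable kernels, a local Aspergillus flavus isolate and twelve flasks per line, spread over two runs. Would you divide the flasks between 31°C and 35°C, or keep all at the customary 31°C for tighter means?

Solution. The second design samples one point in a range, and so cannot distinguish candidates that work throughout it from those that work only there. Temperature takes the place of pH, and each line is a formulation with its own limits. A heat-sensitive line could win with small error bars and then fail in storage.

Divide the flasks. Although 31°C favours toxin formation, it need not be the hardest test of a kernel. At 35°C, aflatoxin in a resistant line can climb to the susceptible level, probably because heat undermines the host more than the fungus. This is known from very few lines, so test each of yours. Use three flasks per temperature in each run, hold moisture at 25% and incubation at five days, and select the two lines with the lowest worst-case means.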